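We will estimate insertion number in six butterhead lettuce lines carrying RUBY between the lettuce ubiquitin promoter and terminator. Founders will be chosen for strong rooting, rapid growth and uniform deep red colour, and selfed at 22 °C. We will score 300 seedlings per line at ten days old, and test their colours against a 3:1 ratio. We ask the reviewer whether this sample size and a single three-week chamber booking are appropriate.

Many reviewers would fear that silencing will spoil the ratios, but that is chiefly a problem of 35S in lettuce, and your promoter gives comparatively stable expression.

My concern is that the sample size presumes a function for which the founders are never tested. An organism can maintain itself well while unable to complete reproduction, so healthy looks inflate forecasts of offspring. After some drugs, Leishmania parasites keep their intact membranes and fluorescence, yet most of their cultures do not recover.

Your thriving rosettes offer equally weak assurance, as would yellow pollen. You risk reserving space for 1,800 seedlings and having a sixth of that at best, with some families missing altogether.

Uniformly deep red plants with this cassette set only about 0–50 selfed seeds. The evidence is limited, but points to male sterility, since they do set seed with wild-type pollen. Please raise at least twelve lines, and stagger wild-type sowings to cover their flowering. Apply that pollen from the first flowers, tag the heads, and harvest them separately after about two weeks.

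The analysis must change too. Crossed progeny should be half pigmented with one insertion, and three-quarters with two unlinked insertions, so 3:1 would now indicate two loci. About 40–50 seedlings distinguish these cases. If large selfed families are essential, move to the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. Either way, count filled seed before booking the chamber.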